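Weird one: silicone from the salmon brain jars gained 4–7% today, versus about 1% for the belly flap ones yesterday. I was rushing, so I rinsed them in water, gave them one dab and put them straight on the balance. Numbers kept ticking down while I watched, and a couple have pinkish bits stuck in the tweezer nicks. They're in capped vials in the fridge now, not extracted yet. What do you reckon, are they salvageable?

Yes, very likely. That extra weight is almost certainly water and a little stuck tissue. A reading that keeps falling means something is evaporating, and brain shouldn't put more fat into silicone than oily belly flap does. PCBs and similar compounds will still be in the silicone, and you've caught it before extraction, while it's easy to fix.

Let the vials reach room temperature before opening so you don't add condensation. Rinse each piece briefly in ultrapure water, then wipe both faces firmly with lint-free tissue until there's no film or smear. Work the pink bits out with a damp wipe, ideally under a magnifier, because tissue brings its own contaminants into the extract. Avoid a solvent rinse, which can pull out analytes.

Blot dry, leave them loosely covered on clean foil for 10 to 15 minutes, and weigh. Repeat until two readings agree within the balance's repeatability. Don't use heat or vacuum or leave them out overnight, particularly if you want volatile compounds like HCB. Put a blank piece through the same handling, and move everything into fresh vials, since the old ones are now wet and dirty.

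I'd expect the gains to settle at or below about 1%. If one stays high but steady, look again for tissue or a greasy film and rewipe it. If the whole set does, check the starting weights, piece IDs and balance. If the reading wanders both ways, suspect static, which wiping silicone readily produces.

Where a nick won't come clean, cut it out with a clean blade and use the remaining silicone's mass for the concentration. You lose that piece's simple weight gain, but you can dry and reweigh it after extraction to get its mass. Flag those pieces, and any that stay heavy, and compare them with their replicates before pooling.

If you can't get to them by tomorrow, clean them now and freeze them. Flat, smooth-tipped tweezers will prevent the nicks next time.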